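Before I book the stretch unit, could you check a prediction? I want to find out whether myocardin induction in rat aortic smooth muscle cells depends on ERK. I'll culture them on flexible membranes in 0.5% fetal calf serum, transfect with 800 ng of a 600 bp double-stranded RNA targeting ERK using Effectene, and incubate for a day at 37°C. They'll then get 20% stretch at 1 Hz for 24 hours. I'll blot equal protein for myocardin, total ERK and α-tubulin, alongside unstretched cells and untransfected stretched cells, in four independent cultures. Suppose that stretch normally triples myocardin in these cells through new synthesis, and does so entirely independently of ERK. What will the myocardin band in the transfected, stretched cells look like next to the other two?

The 600 bp length is what stops me. Could transfection itself blunt the induction? With Effectene and a 21-nucleotide siRNA I'd expect only modest disturbance, but mammalian cells treat duplexes much longer than about 30 bp as viral. Yours should activate PKR, which phosphorylates eIF2α and stalls translation, along with OAS/RNase L and an interferon response. That develops within hours, so it will be under way before stretching starts, and your threefold rise needs new synthesis.

So I'd expect the band to be well below that of the untransfected stretched cells, probably near the unstretched level or even lower, depending on how many cells take up the RNA. It would look like ERK dependence even though ERK plays no part. Total ERK may fall too, while long-lived tubulin could look normal at equal protein loading, and four cultures would simply repeat the artefact.

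Before booking, switch to roughly 21-nucleotide siRNAs against ERK1 and ERK2, with a non-targeting siRNA control, and confirm knockdown. On your assumption, myocardin should then still triple.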